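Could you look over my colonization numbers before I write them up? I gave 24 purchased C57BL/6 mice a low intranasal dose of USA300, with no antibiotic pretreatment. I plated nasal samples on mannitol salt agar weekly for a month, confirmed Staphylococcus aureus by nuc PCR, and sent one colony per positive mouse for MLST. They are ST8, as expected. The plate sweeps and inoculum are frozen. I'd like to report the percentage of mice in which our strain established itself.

Type those sweeps more finely first. Purchased mice can bring their own S. aureus, including ST8, which MLST cannot separate from USA300. Residents may also keep your strain out, so total failure could look like total success. How often this happens is unknown, but your freezer holds the answer for these mice.

Restreak each sweep and sequence the spa repeat region from 14 random colonies, alongside your stock. That catches a strain making up 20% of the plate about 95% of the time. A different spa type points to another strain. Because you have no baseline cultures, confirm matches by whole-genome comparison or a validated strain-specific marker.

Report the number of mice with confirmed inoculum out of 24. Look for mismatches clustered by cage, which would suggest prior carriage. Until then, write "ST8 S. aureus carriage, origin unconfirmed."

Next time, culture noses and feces from every shipment before dosing, save any isolates, and set aside cages with carriers. Include separately caged shams from that shipment, since screening can miss carriage.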